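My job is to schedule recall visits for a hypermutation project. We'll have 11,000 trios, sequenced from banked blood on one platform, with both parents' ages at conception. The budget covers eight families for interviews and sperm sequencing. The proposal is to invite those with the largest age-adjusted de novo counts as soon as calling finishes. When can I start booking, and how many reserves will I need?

The ranking rewards whatever is found in one generation and missing from a specimen of the previous one. A specimen that has lost material can therefore score higher than a real biological change, and picking the extremes enriches for such specimens.

For us, that means a parent whose blood is dominated by a clone with a deletion. Inherited variants from the deleted haplotype pass as new, sometimes pushing the count to about twenty times normal. I could spend many of my visits on normal germlines. These counts also distort the age model, so deserving families might never make the list.

I can't fix bookings or reserves until I've excluded parental blood deletions, which standard filters let through. I'll put an analysis stage ahead of the invitations: plot every outlier's calls, examine any regional cluster for loss of heterozygosity in one parent, and mask it to see whether the rest fits the parents' ages. Then I'll drop artifactual and poor-quality trios, refit, and invite from the new list, taking only excesses dispersed across the genome.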